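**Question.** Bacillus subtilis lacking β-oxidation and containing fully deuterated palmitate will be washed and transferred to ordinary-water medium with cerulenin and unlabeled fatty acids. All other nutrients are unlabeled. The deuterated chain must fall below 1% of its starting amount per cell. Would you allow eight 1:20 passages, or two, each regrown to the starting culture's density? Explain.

**Model answer.** Relying on dilution is risky when cells might replenish the substance being removed. That is the suggested, though untested, reason why clearing native fatty acids and adapting cerulenin-treated cells can take five to eight passages, and that job calls for GC/MS throughout and a control without fatty acids.

Replenishment, however, requires a source. These cells have neither heavy water nor labeled nutrients, so even uninhibited synthesis could not make fully deuterated palmitate. The inherited molecules are the only ones, and they are exactly what the formula counts. Two passages leave at most 1/20 × 1/20, or 0.25%, of the starting amount per cell. That meets the requirement, so choose two.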